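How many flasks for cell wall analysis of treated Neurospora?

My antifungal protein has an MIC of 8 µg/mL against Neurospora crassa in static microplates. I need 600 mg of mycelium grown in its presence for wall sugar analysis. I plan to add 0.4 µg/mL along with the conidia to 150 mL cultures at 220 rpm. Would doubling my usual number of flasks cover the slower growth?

Best answer: Settle the dose first, because every one of those flasks could stay clear. Added at inoculation to strongly shaken cultures, an antifungal protein can stop growth at around a sixtieth of its plate MIC, and half that dose can still cost about 95% of the biomass. You are proposing a twentieth. Richer broth and extra conidia are no guarantee against this.

Run a pilot with your exact flasks, volume, speed, medium, inoculum and harvest time. Include an untreated culture and twofold dilutions from MIC/16 to about MIC/1,000, which for you is 0.5 to 0.008 µg/mL. Extend the range until it brackets partial growth. Weigh the harvests, choose a dose that inhibits reproducibly, and divide 600 mg by its yield per flask, rounding up. Check that the final run gives a similar treated-to-control ratio.

The evidence for so large a shift comes from one protein and one fungus, so let the pilot decide yours. Briefly treating established mycelium would give more material, but would not tell you about walls built under continuous exposure.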